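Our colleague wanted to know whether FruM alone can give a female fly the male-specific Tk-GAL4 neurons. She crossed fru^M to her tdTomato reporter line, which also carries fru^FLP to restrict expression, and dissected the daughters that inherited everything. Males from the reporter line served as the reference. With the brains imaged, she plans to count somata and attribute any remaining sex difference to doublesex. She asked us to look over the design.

A shortfall in these daughters could not be assigned to doublesex. Their genotype is fru^M/fru^FLP, and the knock-in is a hypomorph, equivalent to neither wild type nor a null. That matters because the partner allele affects this cluster. One fru^M copy gives females the full male set over the fru^4-40 deficiency, but an incomplete set over wild type. Nobody yet knows why.

She should rebuild the reporter stock with fru^4-40, recombining third-chromosome transgenes onto it where needed, and replace fru^FLP with Otd-nls:FLPo, which lies outside the locus. Her test animals are then fru^M/fru^4-40 females. Alongside them she needs +/+, +/fru^4-40 and fru^M/fru^4-40 males, plus females without fru^M. Any fru^M/+ females form their own group.

She can identify the cells by FruM staining and projections, note faint ones, and compare counts per hemibrain by ANOVA with Tukey's test. Expect roughly five or six cells in both males and test females. Doublesex becomes a stronger candidate only if a gap persists over the deficiency.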